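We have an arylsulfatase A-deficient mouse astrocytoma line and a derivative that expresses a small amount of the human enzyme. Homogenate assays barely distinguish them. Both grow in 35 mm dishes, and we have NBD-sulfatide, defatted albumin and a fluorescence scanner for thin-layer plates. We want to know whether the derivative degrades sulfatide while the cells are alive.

A product band arises when substrate enters a cell, is cleaved, and ends up in the sample you extract. Roughly,

signal ∝ amount loaded × fraction cleaved × fraction recovered.

Weak enzyme makes the middle term small, so the other two must be large.

Consider loading. Sulfatide is anionic, like DNA, so a cationic transfection reagent can carry it, probably as positive complexes that bind the cell surface. Expect three to four times what albumin delivers. Per subconfluent dish, dissolve 5 nmol dried NBD-sulfatide in 1.5 µL methanol, mix with 1.5 µL FuGENE HD, and add to phenol red-free medium. Incubate for 6 hours at 37 °C, wash, and chase for 18 hours. The gain rests on limited evidence, so check uptake per milligram of protein and viability against albumin.

Now consider recovery. Products mostly leave the cells, making the last term small for a pellet. Therefore pass the chase medium over conditioned C18, wash with 4 mM HCl, elute with chloroform/methanol (1:1), and dry. Run TLC in chloroform/methanol/acetic acid (190:9:1) beside NBD standards. Galactosylceramide above the parent line's level indicates restored activity.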